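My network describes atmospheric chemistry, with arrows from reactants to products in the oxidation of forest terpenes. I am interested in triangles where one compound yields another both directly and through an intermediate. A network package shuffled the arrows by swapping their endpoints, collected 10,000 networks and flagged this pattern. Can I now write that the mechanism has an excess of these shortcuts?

That claim needs two checks. Swapping makes each sample a relative of the one before, so a single run may understate chance variation. Repeat the job under at least four seeds and see whether the triangle distributions and significance agree. If not, allow more swaps initially and between samples. Lasting disagreement leaves the question open.

Next, look up what your package measures. Many divide triangles by all connected three-compound subgraphs. Because shuffling alters that total, the proportion can be high while the number is low. To claim more shortcuts, test their number.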